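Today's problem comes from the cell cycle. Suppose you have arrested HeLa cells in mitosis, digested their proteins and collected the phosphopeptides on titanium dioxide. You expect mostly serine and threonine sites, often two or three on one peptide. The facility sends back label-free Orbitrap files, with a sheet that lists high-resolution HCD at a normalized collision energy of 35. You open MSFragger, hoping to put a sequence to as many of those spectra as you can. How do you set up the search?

The number that catches a specialist's eye is that 35. Hit phosphoserine or phosphothreonine that hard and most of the phosphate falls off. The precursor mass includes it, but the fragments largely don't. A variable modification tells the software to look for fragments that still carry it.

So first, take phosphate out of the variable modifications altogether. Second, switch on labile mode and give it four mass offsets, 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. Those stand for zero to three phosphates. Your heavily modified mitotic peptides are covered, because once the phosphates leave, their total mass is all you need.

Now, you'll be tempted to use both representations, just in case. Resist that. The intact candidates bring little evidence, and all their positional forms probably push up the score threshold, though that explanation is untested. In unlabeled samples, expect offsets alone to find about 15% more matches than the hybrid, and about a third more than an ordinary search. You'd have to come down to an energy near 25 for the hybrid to catch up.

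Third, turn on delta mass localization and set the fragment remainder to −18.01056. That's the phosphate modification minus the departing phosphoric acid. Fourth, leave the diagnostic and peptide remainder ions blank. Fifth, keep neutral loss removal on, since plain water loss looks just like your remainder. Sixth, report the mass shifts as variable modifications, run Percolator and filter to a 1% false discovery rate.

Seventh, because the search can't place multiple sites, run PTMProphet in lability mode. Leave out the phosphoric acid neutral loss there, or water losses may point you to the wrong residue.

Finally, remember that extra matches don't guarantee better site assignments. Count your unique peptides and confidently localized sites, and look through some new matches for believable backbone and remainder ions.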